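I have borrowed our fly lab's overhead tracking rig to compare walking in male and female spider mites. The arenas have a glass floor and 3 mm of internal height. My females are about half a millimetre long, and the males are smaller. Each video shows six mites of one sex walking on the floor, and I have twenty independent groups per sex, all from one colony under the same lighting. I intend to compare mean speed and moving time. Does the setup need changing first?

You can keep the setup and analyse the videos you have. Arena height becomes a problem when the lid is close to the animals' bodies. Adult fruit flies under a 2 mm ceiling, for example, can still walk but do so differently, and the larger females are affected more. Your biggest mites are only half a millimetre long, so both sexes have several body lengths of clear space overhead. Their size difference does not produce unequal confinement, and a pilot at a second height is unnecessary.

First, check that the tracker detects the small males as reliably as the females, and set the movement threshold above the jitter of a stationary mite. Then average speed and moving time across the six animals in each recording. Animals sharing an arena can influence one another, so your sample size is twenty per sex.

Review a few recordings by hand to see that label mix-ups leave the means essentially unchanged. Finally, plot the group values, run your usual two-sample comparison, and report each difference with its confidence interval.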